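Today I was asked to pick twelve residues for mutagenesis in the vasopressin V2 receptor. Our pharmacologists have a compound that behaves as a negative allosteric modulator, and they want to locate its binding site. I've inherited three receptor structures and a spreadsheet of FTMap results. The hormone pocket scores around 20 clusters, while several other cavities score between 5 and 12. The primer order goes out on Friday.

My residue list can only be as good as my pocket list. If I demanded the usual 16 clusters, I would spend every mutant on the hormone pocket. That figure is for soluble proteins, and an interior GPCR pocket can hold a potent modulator with a main hot spot of 7 to 13. What I need is each cavity's standing within its own structure.

I'll start by trimming the coordinates to the seven-helix domain and repairing incomplete side chains, so probes aren't wasted on partner proteins or false holes. Then I'll rerun FTMap and add FTSite, which merges nearby hot spots and orders sites by probe-protein contacts.

The decisive step is to keep anything containing FTMap spot 0, 1 or 2, or matching one of FTSite's first three sites. Either is enough, because each program can catch what the other misses.

Before crossing off a cavity, I'll total its adjacent spots, starting with centers within about 5 Å, and see whether that lifts it into the top three. Evidence for this is thin, so I'll note which pockets depend on it.

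I'll do this for all three structures and accept a single pass, since conformation can change counts about twofold. Counts will set my priorities, but there is no validated lower cutoff to apply. Overlaying the bound ligands and lipids will show which leaders are simply orthosteric or lipid sites.

As a control, I'll map related receptors with their known modulators removed, calling a hot spot within 5 Å of the ligand a hit. If my shortlist misses those sites, I'll extend the rank limit.

Then I'll spread the twelve mutations over residues lining the surviving allosteric candidates. Our structures lack the compound, so its pocket may be harder to see. It could also bind against the membrane, where neither program is reliable. I'll tell the pharmacologists both things.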